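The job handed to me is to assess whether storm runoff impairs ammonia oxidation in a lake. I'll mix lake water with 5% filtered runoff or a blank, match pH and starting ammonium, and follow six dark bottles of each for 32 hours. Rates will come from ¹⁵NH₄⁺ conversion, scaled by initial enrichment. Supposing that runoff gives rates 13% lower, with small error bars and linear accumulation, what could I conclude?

My scale factor is measured once and presumed thereafter. When a conversion rests on a wrong presumption, the converted values shift while the plot stays tidy. I remember this from voltage dyes: assume that cells pass more sodium and chloride than they do, and a perfectly smooth calibration understates every later response.

Enrichment is my calibration. It falls as microbes liberate unlabelled ammonium, and organic nitrogen in runoff could hasten the fall. Those bottles would then read especially low, and I might report harm where there was only faster recycling.

So I could report a 13% lower apparent rate, adding that altered oxidation and altered dilution are indistinguishable. Neither precision nor linearity separates them. The evidence is thin, but apparent inhibition on this scale can go away with nitrite labelling, probably for this reason.

To say more, I'll add ¹⁵NO₂⁻ bottles to both treatments, matching additions and sampling four times. With f as nitrite's mean label fraction, nitrite oxidation is Δ[¹⁵NO₃⁻]/(f × Δt), and ammonia oxidation is Δ[¹⁴NO₂⁻]/Δt + (1 − f) × nitrite oxidation. I'll confirm that label leaving nitrite reaches nitrate, and claim impairment only if this estimate drops too.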